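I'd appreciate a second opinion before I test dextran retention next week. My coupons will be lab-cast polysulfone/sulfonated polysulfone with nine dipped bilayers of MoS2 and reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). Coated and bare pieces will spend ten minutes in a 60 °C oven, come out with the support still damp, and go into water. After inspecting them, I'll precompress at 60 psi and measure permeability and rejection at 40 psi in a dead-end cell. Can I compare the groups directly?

Yes, that comparison is sound. The preparation that causes trouble with these membranes is one in which the coating goes into water without ever having been dried, since part of it can then peel away and expose the support. Your coupons get ten minutes at 60 °C before immersion, which largely prevents that, whether the benefit comes from water loss or from heat. Your bare pieces share the same history, so they are the right reference.

Run the measurements as you describe. Once the flow is steady, divide the permeate volume by membrane area, collection time and applied pressure to obtain permeability. Calculate dextran rejection as one minus the ratio of permeate concentration to feed concentration, using the same feed and stirring speed for both groups.

Report the mean and spread of each quantity across coupons. The difference in rejection tells you what the coating adds, and the difference in permeability tells you what it costs in throughput. Go ahead next week with the preparation as written.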